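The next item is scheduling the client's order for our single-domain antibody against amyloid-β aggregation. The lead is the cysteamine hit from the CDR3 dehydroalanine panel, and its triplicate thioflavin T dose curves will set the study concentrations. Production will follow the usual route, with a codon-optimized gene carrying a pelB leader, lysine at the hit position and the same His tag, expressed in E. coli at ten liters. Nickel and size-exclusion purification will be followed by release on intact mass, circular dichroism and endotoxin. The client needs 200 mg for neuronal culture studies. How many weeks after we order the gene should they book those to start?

We tested a chemically modified protein and will be shipping a genetically encoded one, so how alike are they? Cysteamine adds to dehydroalanine to give lysine with a sulfur in place of one methylene. That lengthens the side chain by a few tenths of an ångström and lowers its pKa by about one unit, leaving both versions around 99% charged or more in culture medium. Neither difference seems likely to matter much.

The alpha carbon worries us more. Dehydroalanine is planar, and the addition usually gives both D and L residues, often in comparable amounts, whereas E. coli will make only L. If L carries the activity, our product might be about twice as potent as the hit. If D does, perhaps by favoring a different CDR3 turn, it could be little better than the parent. We can't tell which from triplicates of the same mixture, and an inactive batch would still pass mass, circular dichroism and endotoxin.

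Then there's quantity. Getting 200 mg from ten liters means 20 mg per liter after two columns, which is plausible for a periplasmic single-domain antibody but high enough that we might need a second run. Endotoxin matters for neurons, though release already covers it, and the tag is unchanged.

For timing, we need roughly three weeks for the gene and strain, two to make and test a small batch, and four for production, release and shipping. A second fermentation would add about two.

Let's have the client pencil in twelve weeks from the gene order, to be confirmed at week five. By then we'll have purified the lysine protein from one liter and run its thioflavin T curves beside the cysteamine hit and the parent. If it holds up, its own curve sets the study concentrations, and if it doesn't, we stop before the ten-liter run.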